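Chemists use hydrochloric acid to take a temporary protective cap off a molecule. On certain very electron-rich rings, it also removes a bromine atom or swaps it for chlorine, probably by reversing the reaction that put the bromine there.

Plant biologists use PCR to learn whether a stress-related RNA, bZIP60, has been spliced. Yet wholly unspliced template can yield a little product of the spliced size, probably because hairpins disturb copying. Both procedures manufacture a form that nobody asked for.

What, then, should this experiment show?

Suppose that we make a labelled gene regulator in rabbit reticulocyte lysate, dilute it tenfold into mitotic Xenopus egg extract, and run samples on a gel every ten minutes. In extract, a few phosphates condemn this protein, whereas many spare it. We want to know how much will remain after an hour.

Again a chemically busy step precedes the measurement, and its side reactions will be credited to the sample. The lysate, like the acid or the polymerase, can do a second job: its kinases add phosphates to newly made protein. Molecules that arrive partly phosphorylated reach the protected state sooner. Expect degradation, but quite possibly with a slow-moving remnant that exaggerates the protein's resistance.

The size of that error has to be measured for each protein. Incubate half the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, since soluble enzyme would carry over and disturb the extract. Spin each half through a desalting column, leaving the beads behind, and test both in one extract. If the lysate gave a head start, the treated half should reach the top band later and leave less behind.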